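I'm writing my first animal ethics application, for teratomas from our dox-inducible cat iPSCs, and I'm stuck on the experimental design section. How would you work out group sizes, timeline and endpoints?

I'd apply for a small pilot followed by a main study, both including dox withdrawal. Continued expression can block differentiation, but dox-dependent cells may not engraft without it, and even established grafts can regress. The best timing for cat cells is uncertain.

- For the pilot, test one line in three groups of four NSG mice, given no dox, two weeks of dox, or dox until tumours approach 10 mm (allow about seven weeks). Usual doses are 1 to 2 mg/mL in water or 625 mg/kg in chow.
- Inject 1 to 2 million cells subcutaneously into one flank, in 100 µL of 50% Matrigel.
- For the main study, use six mice per line on the best schedule. The outcome is qualitative, so justify numbers by take rate: at 50%, six mice give a 98% chance of at least one tumour.
- Allow a week's acclimatisation, then weigh and measure twice weekly, or daily near limits and after withdrawal. Collect the third group a week off dox, before much tissue is lost. Otherwise expect collection at 8 to 12 weeks, and finish by week 16.
- Collect any tumour reaching 12 mm. Typical humane endpoints are 15 mm in any direction, ulceration, impaired movement, 15% weight loss or persistent distress, but check local limits.

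Define success as all three germ layers on H&E, with lineage staining for immature tissue. Request early collection of masses that halve in diameter or shrink to 5 mm, longer withdrawal for those that hold their size, and about 10% spare animals to save yourself an amendment.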